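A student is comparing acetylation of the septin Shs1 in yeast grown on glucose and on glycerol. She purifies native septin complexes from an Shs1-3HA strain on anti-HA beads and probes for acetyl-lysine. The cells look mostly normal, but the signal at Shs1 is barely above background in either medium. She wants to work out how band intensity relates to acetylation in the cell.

The HA tag sits on the very protein whose acetylation is being measured. To see why that matters, write the background-corrected signal as S = k × N × a, where k is the antibody response, N is the Shs1 loaded, and a is its detectable acetylation per molecule.

A tag can change that last quantity by a factor t, so the fusion gives S/N = k × a × t. Dividing by protein removes differences in recovery but leaves t. For Shs1, t is well below one with C-terminal GFP, and apparently with triple HA too, although poor recovery may contribute there. Its value is unquantified and need not match between media.

The way to eliminate t is to leave Shs1 untagged. She should purify it through Cdc11-GFP, resolve it from Cdc3 on a 7.5% gel, and verify the band with an SHS1 deletion. She can then take S from the blot and N from a parallel silver stain, and compare S/N between media. Running her HA samples alongside estimates t, assuming that the partner's tag has little effect.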